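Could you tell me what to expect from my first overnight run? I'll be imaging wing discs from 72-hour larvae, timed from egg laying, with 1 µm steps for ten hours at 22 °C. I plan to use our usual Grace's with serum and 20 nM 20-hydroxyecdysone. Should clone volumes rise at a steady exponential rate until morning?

They may not, because you're asking a medium built around older tissue to sustain a younger stage for hours. Away from the body, growth-suppressing molecules can go uncleared, and the resulting slowdown needn't cause visible damage. In young discs the offender is probably adenosine, which larvae normally degrade. Your curve may flatten, and a whole-night average would conceal that while understating growth.

Put adenosine deaminase in the medium from dissection, at 8.3 ng/ml. For 10 ml, that's 8.3 µl of a fresh 10 µg/ml dilution. With it, expect clones to double in roughly eight hours, although how much of that is owed to the enzyme isn't established. Plot the rate for each hour. If you see a plateau, compare enzyme-treated and vehicle-treated siblings for late growth and mitoses before deciding that the discs need insulin or have reached their limit.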